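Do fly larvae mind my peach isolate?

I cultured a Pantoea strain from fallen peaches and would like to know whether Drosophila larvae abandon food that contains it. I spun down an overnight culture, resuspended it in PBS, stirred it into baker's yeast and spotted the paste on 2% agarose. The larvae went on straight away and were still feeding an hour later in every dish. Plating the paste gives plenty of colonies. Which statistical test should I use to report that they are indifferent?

Best answer: Counts like yours come from two events in sequence. The bacteria make a cue, and then the larvae respond to it. Overnight cells in PBS are in stationary phase and may never have managed the first part. With Erwinia carotovora (Ecc15), most larvae leave contaminated yeast on nutrient agar within a few hours, yet essentially none leave on agarose. The cells apparently need nutrients from the plate to resume metabolism, and yeast paste is not enough. That explanation is an inference, since the cues are unidentified.

Your colonies prove only that the cells were alive, and matching dishes may all lack the same cue. Before doing statistics, repeat the experiment with a different plate under the food.

1. Pour LB agar, using 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. This is the change that matters most.
2. Resuspend the overnight culture in PBS to an OD600 of 200. Mix 100 µL into 0.5 g of yeast, about 500 µL. Nominal density is suspension OD × suspension volume ÷ yeast volume, here 40. Pilot 5–40, bearing in mind that Ecc15 acts quickly at 20–40 and more slowly at 5–10.
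3. Spot 100 µL on the LB agar and leave it for 30 minutes at room temperature.
4. Prepare clean yeast, heat-killed isolate and harmless E. coli on LB too, matching bacterial densities. Larvae should stay on these. Include live Ecc15 as a positive control, and run the live mixtures on agarose alongside.
5. Add at least 40 rinsed second-instar larvae per plate and keep them dark. Record the fraction off the food repeatedly for at least 2.5 hours, with triplicate plates in three independent experiments.

Your isolate may still fail to repel them, as some bacteria do even on LB. If so, try longer observation and report the negative for the substrates, doses and times you tested.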